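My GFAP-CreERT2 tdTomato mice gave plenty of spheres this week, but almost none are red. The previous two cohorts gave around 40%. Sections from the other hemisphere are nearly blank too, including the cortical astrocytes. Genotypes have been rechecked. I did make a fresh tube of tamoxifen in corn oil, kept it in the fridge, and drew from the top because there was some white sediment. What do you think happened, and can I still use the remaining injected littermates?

The mice were almost certainly underdosed. Tamoxifen came out of solution in the fridge, and you injected the depleted oil above it. The blank cortical astrocytes confirm that induction failed before culture.

Make a fresh 20 mg/ml batch, shaking at 37°C in the dark until completely clear, and check for crystals before each injection.

The littermates should be usable. After about a week's rest, and if your animal protocol allows, repeat your usual course (typically 75 to 100 mg/kg daily for five days). Check one for red astrocytes a week later before committing the rest. Record them as a separate cohort, and use fresh animals for precisely timed tracing, since a few cells will have recombined the first time.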